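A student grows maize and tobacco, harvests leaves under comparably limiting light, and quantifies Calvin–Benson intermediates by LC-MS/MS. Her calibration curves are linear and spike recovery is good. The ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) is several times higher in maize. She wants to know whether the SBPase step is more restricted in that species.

**Question 1. Does good calibration justify taking the ratio at face value?**

No. Most of the SBP signal in maize can remain unlabelled during ¹³CO₂ feeding, even while its product, S7P, labels heavily. That signal comes from a separate pool or a compound with the same retention, mass and fragments. Both pass calibration checks. Tobacco has not shown this behaviour, so severalfold inflation in maize could explain her whole difference.

**Question 2. What measurement would make the comparison fair?**

She should give both species ¹³CO₂ at ambient concentration under growth conditions, freeze-clamping without shade from ten seconds to an hour. After natural-abundance correction, each compound's active fraction, f, is approximately one minus its unlabelled fraction at the plateau. She then reports (SBP × f_SBP)/(S7P × f_S7P) beside the original ratio, stating the assumption that only the active pool labels and that it is completely replaced.

**Question 3. What can she conclude if no isotope is available?**

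She can trust profile differences that appear both with and without SBP. The ratio itself remains unvalidated and cannot support a claim about SBPase.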